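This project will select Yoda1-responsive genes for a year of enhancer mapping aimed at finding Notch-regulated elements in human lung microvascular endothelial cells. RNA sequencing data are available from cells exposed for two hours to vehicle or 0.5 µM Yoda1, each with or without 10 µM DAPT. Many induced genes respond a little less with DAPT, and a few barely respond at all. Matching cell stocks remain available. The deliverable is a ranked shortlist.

**Rationale.** Genes will not qualify on DAPT sensitivity alone. This dose can diminish Yoda1-evoked calcium entry by approximately 30%, so the shortlist could fill with calcium-responsive genes unrelated to Notch. Losses of a quarter or a third will be classed as unresolved, even where basal expression is stable and cleavage is blocked. Nearly abolished responses will receive provisional priority.

**Calcium measurement.** Because that estimate has little support beyond one cell type and dosing schedule, we will measure entry under our sequencing conditions. Cells will be loaded with 2 µM fura-2-AM for one hour and washed for 30 minutes. Yoda1 will follow a 60-second baseline. We will integrate the baseline-subtracted 340/380 ratio over a preset window including the sustained phase and subtract each matching Yoda1-free control. Loss will equal 1 − (area with inhibitor / area with vehicle).

**Independent blockade.** Vehicle and Yoda1 will be crossed with vehicle, DAPT and 5 µM GI254023X, an ADAM10 inhibitor expected to spare calcium entry. NOTCH1 knockdown will test receptor specificity, as neither protease acts solely on Notch1. Calcium will be checked under every intervention. Cleaved Notch1 will be assayed at 30 minutes and RNA at two hours, with HES1, HEY1 and DLL4 serving as positive controls.

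**Quantification.** The shared vehicle group will be the reference throughout, avoiding unstable ratios to near-background cleavage. Calcium loss will not be subtracted from expression loss, since the two need not be proportional. If entry falls, we will also measure induction at a reduced Yoda1 dose that reproduces the DAPT calcium response. This control is unvalidated and will count only as supporting evidence.

**Selection.** Genes will be ranked by their loss of induction under GI254023X and knockdown, provided calcium is preserved. Genes affected only by DAPT, despite effective blockade by the alternatives, will be set aside as suspected upstream effects. Unresolved genes will be listed with a statement that reduced calcium entry could account for them.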